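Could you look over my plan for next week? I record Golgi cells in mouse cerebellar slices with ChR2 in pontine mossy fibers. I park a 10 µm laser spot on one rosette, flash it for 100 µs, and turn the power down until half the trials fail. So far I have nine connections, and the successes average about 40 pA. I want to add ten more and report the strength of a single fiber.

Recalibrate before adding cells. Barely sufficient light on a terminal can evoke late, jittery, miniature-sized successes, around 40% of the unitary amplitude. At each rosette, raise pulse energy stepwise from subthreshold, collecting 80–100 trials per level. Measure at the lowest energy where success amplitude and failure rate have both plateaued and timing is tight, roughly 1–2 ms latency with 0.1–0.2 ms jitter. Let the small spot isolate the fiber, checking that responses vanish when you move it about one diameter. Evidence for this effect is limited and mixed, so let your own curves decide.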